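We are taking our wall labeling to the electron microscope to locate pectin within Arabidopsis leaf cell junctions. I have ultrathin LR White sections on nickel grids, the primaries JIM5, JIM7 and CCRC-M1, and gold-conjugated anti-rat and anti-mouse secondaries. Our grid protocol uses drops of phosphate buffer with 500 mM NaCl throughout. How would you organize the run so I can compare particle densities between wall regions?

Set out two rows of drops. Keep 500 mM NaCl for CCRC-M1, but wash the JIM grids and dilute their anti-rat gold in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. JIM antibodies can bind inconsistently in high salt, so counts could understate the epitopes even when CCRC-M1 labels densely.

I am extending an informal fluorescence observation to gold, so check adjacent sections in both buffers, with positive tissue and no-primary grids. Do that before attributing sparse particles to a faulty conjugate or scarce pectin.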